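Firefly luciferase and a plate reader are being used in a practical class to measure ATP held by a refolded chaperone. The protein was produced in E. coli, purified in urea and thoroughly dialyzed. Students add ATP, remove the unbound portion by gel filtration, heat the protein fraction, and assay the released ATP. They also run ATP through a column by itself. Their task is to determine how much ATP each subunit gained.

**Why is the ATP-only column insufficient?** Luciferase also detects any bacterial ATP that stayed with the chaperone throughout purification, and that column received no chaperone.

**What should the class add?** They should filter, heat and assay the same protein stock without adding ATP, using buffer as its blank. The amount carried cannot be predicted reliably.

**How is the gain found?** Convert light to moles, subtract each sample's matching blank, and divide by its recovered subunits in moles. Subtract the untreated result from the treated one, trusting only differences beyond replicate uncertainty.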